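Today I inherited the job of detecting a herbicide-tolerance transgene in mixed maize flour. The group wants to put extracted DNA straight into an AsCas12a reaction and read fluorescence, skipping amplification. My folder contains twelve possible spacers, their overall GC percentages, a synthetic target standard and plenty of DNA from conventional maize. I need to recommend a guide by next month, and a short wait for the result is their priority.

Nearly everything the enzyme encounters will be ordinary maize DNA, where it can stall at any PAM followed by a seed match. I could count those sites, but equally frequent decoys can delay one guide severalfold more than another. The overall GC percentages will not help much either, since they hide the composition of the seed.

I need to tally purines, G/C bases and uracils in just the first eight guide bases next to the PAM. I want about five or more purines first, then little GC. That low GC should come from adenine, because uracil-rich seeds tend to be the most inhibited of the pyrimidine-rich group. Maize is full of repeats, so I will also check my favorites against those.

The evidence for this ranking is thin, and my transgene may be far scarcer than the nanomolar targets it applies to. I will run the finalists in triplicate at realistic target levels, with and without conventional maize DNA, and subtract no-target controls. Whichever reaches half its plateau soonest in maize DNA gets my recommendation.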